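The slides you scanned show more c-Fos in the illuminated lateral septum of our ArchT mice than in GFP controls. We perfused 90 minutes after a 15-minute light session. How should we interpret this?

My best bet is local disinhibition. Lateral septal neurons are mostly GABAergic and inhibit one another, so silencing some can release their neighbors. The increase doesn't show that ArchT failed, but you can't yet describe the manipulation as net inhibition of the septum.

The quickest way to separate the explanations is to score c-Fos in GFP-positive and GFP-negative neurons on your existing sections. Use confocal images with a nuclear or NeuN counterstain, because membrane-bound ArchT in surrounding processes can make a negative cell look labeled.

1. If the extra c-Fos is mainly in ArchT-negative neighbors, disinhibition is likeliest. Improve viral coverage if you want to silence the whole region, or use a Cre line to target a defined population.
2. If it is mainly in ArchT-positive cells, suspect rebound or escape from inhibition. Your perfusion time captures firing both during the light and at its offset, so c-Fos cannot separate them. Try shorter epochs, each ending in a ramp of a few seconds.
3. If it follows labeled axons from elsewhere, consider terminal effects, since prolonged Arch activation can increase spontaneous transmitter release. This matters mainly if you injected upstream, in which case illuminate the cell bodies or use eOPN3.

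Heating alone is unlikely if the GFP controls received the same light. Do check whether the ArchT mice behaved differently, because septal c-Fos responds strongly to stress and arousal. An increase extending well beyond the illuminated zone would favor that or a wider circuit effect. Count blind at matched levels, with the mouse as your unit.

For the next cohort, add ArchT mice without light and illuminate during a challenge that recruits the septum, such as restraint, since low resting c-Fos leaves little room to detect suppression. Optrode recordings in two or three mice, covering all 15 minutes and several afterwards, would be the most direct test. If they show escape or stubborn rebound, try stGtACR2 or hM4Di.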